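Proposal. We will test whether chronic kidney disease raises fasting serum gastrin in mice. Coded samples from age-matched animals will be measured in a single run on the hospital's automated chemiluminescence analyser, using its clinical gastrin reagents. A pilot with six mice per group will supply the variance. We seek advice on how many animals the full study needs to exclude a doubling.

Review. Drift between batches, the customary objection, doesn't arise in a single run. However, the calculation assumes that a method established on one form of a target sees another, and selective methods can render unfamiliar forms invisible. Plankton counters who identify a diatom's symbiont by orange fluorescence record empty hosts when it fluoresces red.

Should these reagents overlook mouse gastrin, your pilot might measure mostly background, and more animals would only tighten the interval around a false null. That is just a suspicion for this analyser, but one human ELISA published for mice misses established hypergastrinaemia, for reasons still unresolved.

Before fixing numbers, submit sera from four known hypergastrinaemic mice and four matched normals, alongside spikes and dilutions reaching the normal range. If the groups separate about as expected, proceed with the pilot. Otherwise, adopt a mouse-validated radioimmunoassay and calculate sample size from its variance.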